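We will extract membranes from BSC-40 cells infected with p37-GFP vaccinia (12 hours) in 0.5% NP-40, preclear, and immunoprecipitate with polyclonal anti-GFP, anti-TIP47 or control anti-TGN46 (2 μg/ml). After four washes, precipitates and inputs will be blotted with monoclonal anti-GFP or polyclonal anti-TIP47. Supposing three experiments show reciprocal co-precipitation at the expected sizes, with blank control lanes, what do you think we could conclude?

The polyclonal anti-GFP could conceivably capture TIP47 through cross-reactivity, but that would not explain the reverse experiment, in which anti-TIP47 recovers a protein recognized by a separate, monoclonal anti-GFP at the size of the fusion. A second, unrelated cross-reaction at just the right molecular weight would be needed, which is very unlikely. The blank anti-TGN46 lanes also argue against general sticking to antibodies or beads, and the result holds across three experiments.

You could conclude that p37-GFP and TIP47 associate specifically in detergent extracts of infected cell membranes, either directly or as members of a shared complex.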